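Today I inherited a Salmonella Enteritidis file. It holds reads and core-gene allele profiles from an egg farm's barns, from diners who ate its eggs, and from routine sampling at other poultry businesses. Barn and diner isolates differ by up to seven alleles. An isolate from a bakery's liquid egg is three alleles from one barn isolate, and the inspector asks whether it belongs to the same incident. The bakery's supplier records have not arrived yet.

These profiles arise as a lineage spreads, perhaps through breeding stock to many farms, and picks up mutations at each. Two isolates from one farm can therefore differ more than either does from an outsider. So three alleles cannot answer the inspector, and UPGMA, which assumes equal rates, could make the same mistake as a cutoff.

I need to know whether the bakery isolate shares the variants that define this farm's clade. I'll include many barn isolates, close unrelated ones and an outgroup. Using combined assembly-based and assembly-free calls, with missing loci ignored pairwise, I'll build a neighbor-joining tree and root it on the outgroup. Falling within the barn and diner clade earns provisional inclusion.

Whatever the distance, I'll confirm with whole-genome MLST or SNPs and inspect reads where they conflict. Support for this approach is narrow and comes from Listeria, so I must check that known unrelated isolates stay outside and list the variants separating them. My final answer will also need those supplier records.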